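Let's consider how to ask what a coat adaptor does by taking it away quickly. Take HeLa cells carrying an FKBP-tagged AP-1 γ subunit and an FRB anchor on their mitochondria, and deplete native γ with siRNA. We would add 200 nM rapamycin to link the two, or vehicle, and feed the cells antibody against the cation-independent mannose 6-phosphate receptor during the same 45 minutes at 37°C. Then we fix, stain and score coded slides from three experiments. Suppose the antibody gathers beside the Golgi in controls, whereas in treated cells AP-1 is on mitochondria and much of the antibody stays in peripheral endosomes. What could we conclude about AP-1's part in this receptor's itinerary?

We can trace the antibody from the surface, through endosomes, to the Golgi region. With AP-1 trapped, it gets in but stalls partway. Both groups share the siRNA, constructs and antibody, and the controls show that tagged AP-1 supports the journey.

If we blamed AP-1 and turned out to be wrong, where would the error have entered? We would look at the rapamycin addition, because vehicle cannot reveal the effects of inhibiting mTOR. That inhibition will occur at 200 nM, and it can influence autophagy and lysosome behaviour. To explain our result, however, it would have to strand much of the incoming receptor within 45 minutes. Reduced translation would barely change the existing transport machinery in that time, and rapamycin's faster effects are unlikely to produce so large a block. Removing an adaptor that binds this receptor's tail is a much better explanation. Giving rapamycin to cells that retain native γ and lack the tagged subunit would check this cheaply.

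We can reasonably conclude that AP-1 is needed for efficient retrieval of the receptor from endosomes towards the trans-Golgi network. The speed of the effect favours a direct role over long-term adaptation. It leaves open whether AP-1 also carries the receptor outward from the Golgi.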